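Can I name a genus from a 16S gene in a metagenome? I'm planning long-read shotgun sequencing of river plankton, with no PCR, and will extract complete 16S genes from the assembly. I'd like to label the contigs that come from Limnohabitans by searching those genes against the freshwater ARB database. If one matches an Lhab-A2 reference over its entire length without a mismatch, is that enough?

Label that contig "Comamonadaceae, Lhab-A2" unless the gene's own placement supports a genus. Long reads improve the match, but the trouble lies in the reference group. Lhab-A2 covers both LimD, within Limnohabitans, and GKS16, a lineage related to Polaromonas. This is known for one database version and may or may not hold in later releases, so note yours and use the same default.

Here is a workable way to place the gene. Put it in a file with the tribe's references and named members of Limnohabitans, Polaromonas, Rhodoferax and Curvibacter. Realign the whole file with something like MAFFT instead of relying on ARB's aligner. As your check, run one bootstrapped tree. Clones FukuN55 and PIB-25 show you where LimD is, while GKS16 and JEG.e1 locate GKS16. Weak support means undecided.

Complete genes also let you corroborate the result with the R-BT065 and Rho-BAL47 probe targets, both present in LimD and both absent from GKS16. Rename the contig Limnohabitans once it clearly groups with LimD.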